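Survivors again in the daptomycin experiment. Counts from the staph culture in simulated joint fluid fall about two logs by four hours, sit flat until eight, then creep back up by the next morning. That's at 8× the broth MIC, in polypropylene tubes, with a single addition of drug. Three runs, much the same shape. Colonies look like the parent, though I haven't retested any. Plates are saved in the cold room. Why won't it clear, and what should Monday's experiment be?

Most likely there is too little active drug. Daptomycin is about 90% protein bound in serum and needs calcium, so 8× the broth MIC may be barely inhibitory in your fluid. Tolerant cells in aggregates could explain the plateau, but regrowth suggests that exposure is inadequate or less susceptible cells are taking over.

Streak the parent and saved survivors beforehand, then on Monday:

1. Measure MICs for both in broth with 50 mg/l calcium and in joint fluid. A higher parent MIC in fluid indicates a medium effect, so check its calcium and dose against that value. A reproducible rise in survivors, especially fourfold, indicates selected resistance, which normal colonies don't exclude.
2. Repeat the kill curve with your current dose, that dose renewed in fresh medium at eight hours, 32× MIC and an untreated control. Count at 0, 4, 8 and 24 hours, washing and dispersing samples first. If renewal prevents regrowth, suspect drug loss. A plateau that persists at 32× suggests tolerance.
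3. Incubate drug in sterile fluid alongside, then compare its activity against the parent with a fresh preparation. Lower activity means you need to replenish it.

If MICs are unchanged and the drug remains active, look for clumps under the microscope and compare dispersed with intact cultures. S. aureus aggregates grow during preincubation and size may affect killing, so try dosing both before and after clumps become visible to the eye. That timing varies between labs, so check it in your fluid. Failure to clear may then be your finding.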